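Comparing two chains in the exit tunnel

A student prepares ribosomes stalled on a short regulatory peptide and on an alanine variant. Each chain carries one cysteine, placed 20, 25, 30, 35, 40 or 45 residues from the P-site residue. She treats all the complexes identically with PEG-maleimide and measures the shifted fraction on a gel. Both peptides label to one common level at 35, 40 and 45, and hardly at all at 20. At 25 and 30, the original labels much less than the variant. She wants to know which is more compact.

The original peptide is more compact, just as its weaker labelling suggests. That reading can fail when constructs level off at different values outside the tunnel, because an extended chain with a low plateau may then look buried. Here, positions 35 to 45 show that the plateau is shared, so dividing by it would leave the ranking unchanged. Compare the background-corrected fractions, shifted/(shifted + unshifted), directly. The lower values at 25 and 30 mean that the original stays protected farther along its length, and therefore fits more residues inside the tunnel.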